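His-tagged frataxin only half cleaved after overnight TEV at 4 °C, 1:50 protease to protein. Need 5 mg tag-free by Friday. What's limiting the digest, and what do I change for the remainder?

Most likely there is too little active TEV for 4 °C, where it is several times slower. Dialyze or desalt into 50 mM Tris pH 8, 150 mM NaCl and 1 mM fresh DTT to remove imidazole, add fresh TEV at 1:10 to 1:20 by mass, and give it four hours at room temperature, then overnight cold.

Run a gel at two and four hours. If cleavage stalls near half, suspect a buried site or oligomerized frataxin, and isolate the monomer by gel filtration.

Finish with a reverse nickel column in 20 mM imidazole, collecting the flow-through and wash, which leaves uncut protein and His-tagged TEV behind. If you started with 15 mg or more, do that now, as you may already have your 5 mg.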